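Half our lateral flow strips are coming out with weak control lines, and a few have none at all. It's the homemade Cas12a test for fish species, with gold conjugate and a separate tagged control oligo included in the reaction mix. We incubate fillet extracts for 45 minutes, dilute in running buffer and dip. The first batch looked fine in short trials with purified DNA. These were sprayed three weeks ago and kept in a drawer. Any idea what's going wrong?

My best bet is that the control oligo is being digested, assuming it's unprotected single-stranded DNA. Your short trials with clean DNA could have hidden that. I'd consider these causes, in order:

1. Activated Cas12a is cutting it along with the reporter. Failures would cluster in target-positive samples, so check your records. Move the oligo into the running buffer and add EDTA to about 20 mM final, comfortably above the magnesium, to stop cleavage.

2. Fillet nucleases are cutting it, which would affect negative samples too. Heat extracts at 95 °C for ten minutes, spin and use the supernatant. This matters even if you move the control, because those nucleases can also cut your reporter and give false positives.

3. The strips have deteriorated in the drawer. Humidity damages capture reagents and impairs release of dried gold conjugate. Make a fresh batch, dry it at 37 °C for a couple of hours and seal it in foil with desiccant.

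4. Fat or protein is interfering with flow. Look for slow wicking or gold stuck near the pad, and try spinning the extract and diluting it five- to tenfold.

To separate these in an afternoon, run three strips each with control oligo in running buffer alone, a 45-minute reaction with purified target, the same without target, and oligo incubated with extract in reaction buffer without Cas12a. Keep the final oligo concentration the same.

Failure in buffer alone points to the strips, conjugate or oligo stock. Failure with purified target but not without it implicates Cas12a. If the extract condition fails, repeat it with EDTA present from the start. Recovery suggests nucleases, while continued failure suggests interference.

If the control has to go through the incubation, order a version with the same tags and locked nucleic acid (LNA) at every position, since LbCas12a can still cut fully 2′-O-methyl or phosphorothioate strands. Protection varies between labs and may differ with your enzyme or extract, so check its capture and survival after 45 minutes in a strongly positive fillet sample. Meanwhile, purified DNA and your original shorter incubation are the fallback. Treat strips with no control line as invalid and rerun those samples.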